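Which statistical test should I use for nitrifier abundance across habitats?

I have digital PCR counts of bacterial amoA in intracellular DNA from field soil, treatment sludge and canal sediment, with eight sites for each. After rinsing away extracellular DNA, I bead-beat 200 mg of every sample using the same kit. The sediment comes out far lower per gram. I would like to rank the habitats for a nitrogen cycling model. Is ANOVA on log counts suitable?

Probably, but check recovery before ranking. Solids in the bead tube can forfeit more DNA than their attached cells bring, sometimes nearly all of it in sediment, while helping in soil or sludge. Results elsewhere are mixed, so test each matrix.

Spike replicates with counted gram-positive and gram-negative cells. Wash, remove solids at 500×g, and collect cells at 10,000×g. Using matching buffers, extract cells, solids and both, then calculate copies recovered divided by copies added. Wherever cells alone beat the combination, re-extract with solids omitted or processed separately. Then run your ANOVA.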